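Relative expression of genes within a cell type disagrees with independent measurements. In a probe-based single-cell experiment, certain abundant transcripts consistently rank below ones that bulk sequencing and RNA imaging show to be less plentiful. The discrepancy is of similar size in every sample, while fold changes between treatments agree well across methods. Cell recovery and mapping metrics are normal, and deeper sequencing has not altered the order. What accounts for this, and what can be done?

This is most likely probe-specific detection efficiency. The assay counts probes that hybridize and ligate, so each gene has its own conversion factor between transcripts and counts. That factor cancels in fold changes but distorts rankings, and deeper sequencing cannot remove it.

Check these contributors in order:

- One or two probes often carry even an abundant gene, possibly because binding, ligation and accessibility vary. Gene totals hide this, so compare probe means in the raw probe matrix, pooling real cells across conditions. Custom probes against other sites may help.
- Probe number can differ between genes, and some highly expressed genes deliberately receive fewer probes. Look them up in the probe set file. Dividing by that number still undercounts genes with weak probes.
- Probes may miss the dominant isoform or overlap a variant. Compare their positions with your bulk read coverage and redesign against shared, invariant exons.

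For treatment comparisons, carry on with the existing data and keep the probe set version constant. For abundance between genes, use length-normalized bulk RNA-seq of the sorted cell type, single-molecule FISH or digital PCR.

If you need approximate rankings from the single-cell data, try dropping probes below 0.2 of their gene's highest probe mean, using one list for all samples. Average the rest per cell, then normalize. This is unproven, so also try 0.1 and 0.3 and check against your imaging. Alternatively, derive per-gene correction factors from matched bulk and pseudobulk samples, then test them on samples you held out. Keep raw counts for differential expression, and avoid expression cutoffs that assume all genes are detected equally.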